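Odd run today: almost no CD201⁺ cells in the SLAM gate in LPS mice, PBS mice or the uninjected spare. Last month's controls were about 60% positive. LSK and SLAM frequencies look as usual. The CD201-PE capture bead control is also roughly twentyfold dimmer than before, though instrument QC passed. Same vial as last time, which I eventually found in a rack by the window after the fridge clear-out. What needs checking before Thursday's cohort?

The CD201-PE vial has almost certainly been damaged by light and warmth. Dim capture beads point to the reagent, and the loss in untreated marrow rules out LPS as the explanation. Order or borrow a replacement today, ideally the same clone and conjugate.

Before Thursday, I'd do the following:

1. Compare old and fresh antibody on beads, using the same amount and last month's settings. If only the fresh one is bright, discard the old vial, since adding more won't reliably rescue it.

2. Include another working PE antibody that those beads capture. If everything is dim, check the PE voltage in your saved experiment, then try fresh beads.

3. Titrate the replacement on untreated marrow with a fluorescence-minus-one control. Expect roughly your previous 60% positive in the SLAM gate, and redo compensation with that vial.

4. Find out what else was left out during the clear-out. Test tandems such as PE-Cy7 and APC-Cy7 in particular, because their breakdown changes spillover.

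Today's CD201 data are unusable, though you can restain any leftover cells kept cold. The other markers can still be analyzed, bearing in mind that LPS can induce Sca-1 and contaminate the LSK gate, especially after the first few hours. Even with a good vial, count LSK SLAM cells and report CD201 separately, since LPS lowers it on HSCs within four hours. If you can't get working CD201 in time, I'd postpone the injections only if CD201 itself is a readout.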